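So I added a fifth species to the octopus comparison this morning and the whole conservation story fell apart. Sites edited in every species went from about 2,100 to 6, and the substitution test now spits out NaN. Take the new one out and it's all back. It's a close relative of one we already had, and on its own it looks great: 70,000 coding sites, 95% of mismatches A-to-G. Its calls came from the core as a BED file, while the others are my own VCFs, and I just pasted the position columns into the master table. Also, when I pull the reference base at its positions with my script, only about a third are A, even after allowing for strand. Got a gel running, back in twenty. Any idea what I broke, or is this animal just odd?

You almost certainly have an off-by-one error. BED starts are zero-based and VCF positions are one-based, so you're reading the neighbouring base. That explains the scarce As and lost overlap, and six sites probably leave the test dividing by zero.

1. Pull reference bases at the BED start plus one. Nearly all should be A on the plus strand or T on the minus.
2. If so, reimport using start plus one for both strands, then redo codon annotations and orthologous positions.
3. If not, ask the core which assembly, annotation and strand convention they used, and lift over or recall against your reference.

Expect somewhat fewer than 2,100 shared sites afterwards, since another species can only shrink the intersection. Keep the reference base check as an automatic step on import.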